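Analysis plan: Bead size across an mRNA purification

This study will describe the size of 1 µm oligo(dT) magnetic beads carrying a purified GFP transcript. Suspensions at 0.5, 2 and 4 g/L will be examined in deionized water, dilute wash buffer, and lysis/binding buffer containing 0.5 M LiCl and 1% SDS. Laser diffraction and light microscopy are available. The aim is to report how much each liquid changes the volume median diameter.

A conventional analysis would divide each median by the value in water, assuming that unscreened charges keep beads separate. We will avoid that normalization. Vigorously stirred water can yield 3–6 µm agglomerates within minutes, increasing with bead concentration, while the high-salt SDS buffer is expected to maintain about 1.1 µm. A water denominator would drift and could hide clumping in the wash.

The reference will instead be freshly sonicated beads in binding buffer, confirmed as single by microscopy. Every run will begin with one minute of probe sonication at about 50 kW/m³ in 0.4 L. The 4 g/L suspensions will go first. Stirred samples will be measured at time zero and every five minutes, and we will report absolute medians and ratios to the reference at each time. Binding capacity will be checked after sonication.

Our expectations derive from one bead type, and this design cannot separate salt effects from detergent effects. Any claim about mechanism will require SDS-free binding buffer and unloaded oligo(dT) controls.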